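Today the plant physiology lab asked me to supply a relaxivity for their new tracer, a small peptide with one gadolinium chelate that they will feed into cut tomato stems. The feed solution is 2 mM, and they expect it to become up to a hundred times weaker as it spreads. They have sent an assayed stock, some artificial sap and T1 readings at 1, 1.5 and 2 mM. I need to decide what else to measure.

Their readings only describe the feed. If the peptide self-associates there, slower tumbling could make r1 about twice its dilute value. That behavior is suggested for only a few conjugates, so I will check this one.

I will measure eight concentrations from 0.02 to 2.5 mM, repeating plain sap and the weakest solutions. Then I will calculate r1 = [1/T1 − 1/T1(sap)]/c individually, using seconds and mM Gd, since one fitted line could mask a drift. If r1 holds steady, they get one number. Otherwise, they get a curve with every value tied to its concentration.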